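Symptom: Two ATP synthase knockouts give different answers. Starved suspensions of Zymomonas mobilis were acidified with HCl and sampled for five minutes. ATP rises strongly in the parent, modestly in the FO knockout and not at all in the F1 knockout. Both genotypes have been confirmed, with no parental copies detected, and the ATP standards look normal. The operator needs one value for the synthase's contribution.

Possible cause: The F1 knockout may have lost substrate-level ATP production as well as the synthase. Choosing it because it looks cleaner would assign the whole rise to that enzyme, including any part that persists without FO.

Test: Repeat with all three strains, dividing each starved suspension into an acid tube, a mock tube and a tube receiving 5 mM glucose. The glucose tube is decisive because fermentation supplies ATP independently of the synthase. Normalize ATP to biomass, subtract each tube's starting value, and then remove the change seen in its mock.

Action: If a knockout's glucose response is far below the parent's, exclude it as background and mark its flat acid trace inconclusive. If the response is comparable, use parent minus knockout after acid as a tentative measure of ATP requiring the intact complex. If both knockouts respond poorly, no value can be given.

Reporting: Do not discard a glucose-competent FO knockout for responding to acid. Record that remainder without assigning a mechanism, since its source has not been established.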